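An experiment can miss a real effect because its negative control produces that effect too. The two groups agree, and their agreement is mistaken for evidence that nothing happened.

Brain pharmacology offers an example. S-nitrosocysteine, which releases nitric oxide, dampens signalling by certain receptors. A stock left to decay in light and air seems an ideal blank, but can nearly extinguish the signal, probably because of whatever it decomposes into. It takes untreated tissue to show that both solutions are active.

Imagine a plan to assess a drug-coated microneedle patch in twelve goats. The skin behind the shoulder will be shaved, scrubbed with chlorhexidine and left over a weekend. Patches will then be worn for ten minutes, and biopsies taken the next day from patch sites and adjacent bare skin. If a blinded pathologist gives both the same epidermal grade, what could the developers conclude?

Once again, the sole comparator has a history of treatment that is assumed to have worn off. If it hasn't, a tie may mean that both groups are affected. The adjacent skin is the old stock, and the weekend is its supposed decay. Injury from the patch could blend into injury already there, earning it an undeserved claim of gentleness.

The developers could say only that they detected no damage beyond that in prepared skin. A few days' rest does not ensure healing in horses, whose skin can hide microscopic ulcers and inflammation after shaving and antiseptic scrubbing. Goats may or may not share the problem. To find out, take an untouched biopsy from each animal, and have the pathologist record ulcers separately from dermal inflammation. If the adjacent skin is ulcerated and the untouched skin intact, withhold the safety claim, and test whether gentle clipping, with shaving left until biopsy, provides an undamaged baseline.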